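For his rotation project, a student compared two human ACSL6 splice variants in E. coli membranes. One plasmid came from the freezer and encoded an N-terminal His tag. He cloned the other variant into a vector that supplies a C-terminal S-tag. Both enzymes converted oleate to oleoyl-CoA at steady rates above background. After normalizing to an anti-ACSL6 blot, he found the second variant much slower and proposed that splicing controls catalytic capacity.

Activity per molecule of ACSL6 can depend heavily on which end carries the tag. A short C-terminal addition can leave roughly a tenth of the activity obtained with an N-terminal tag, and the remaining activity looks perfectly orderly. Here the tag changes along with the variant, so the difference cannot yet be credited to splicing.

He should give both full-length variants the same N-terminal His6 and linker, ending each at its natural last residue. He also needs untagged versions and an empty-vector control. Each plasmid belongs in its own culture, since C-terminally tagged ACSL6 can suppress active enzyme expressed with it.

Next, he should quantify monomer plus dimer using an antibody against a region both variants share. With conversion below 20%, he can subtract the empty-vector rate, divide by enzyme amount, and fit Vmax and Km. Untagged values take precedence wherever they differ from tagged ones.

The penalty has not appeared consistently across laboratories. Including his original S-tagged construct will show how much it contributed in this case.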